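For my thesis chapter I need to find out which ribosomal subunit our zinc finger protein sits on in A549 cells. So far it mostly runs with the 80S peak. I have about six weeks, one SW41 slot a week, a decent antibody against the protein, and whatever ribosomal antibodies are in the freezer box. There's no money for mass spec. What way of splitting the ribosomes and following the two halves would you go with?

I'd use puromycin and high salt, then separate the subunits on a sucrose gradient and blot across it. This gives intact 40S and 60S, whereas EDTA partly unfolds them, can strip off even ribosomal proteins you might use as markers, such as eS10, and could also pull the zinc out of your protein. The main risk is that salt strips your protein off, so test that in the first spin.

Harvest without cycloheximide, allowing about one 15 cm dish per gradient, and lyse in 20 mM HEPES pH 7.4, 100 mM KCl, 5 mM MgCl2, 0.5% NP-40 and 1 mM DTT, with RNase and EDTA-free protease inhibitors. Adjust aliquots to 150, 300 and 500 mM KCl, diluting the magnesium to about 2 mM. Add 1 mM puromycin and incubate for 15 minutes on ice, then 10 minutes at 37 °C. Run these beside an untreated control on 10-30% gradients in matching buffers, for about four hours at 38,000 rpm and 4 °C. Take forward the lowest salt that splits the 80S.

Collect around 20 fractions, TCA precipitate them and probe for your protein plus one marker per subunit. Try the freezer antibodies on plain lysate beforehand, favouring core proteins such as eS6 or uS3 and uL4 or uL2. Running RNA from each peak on a gel is a cheap backup, since 18S and 28S identify the subunits without any antibody.

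If your protein ends up at the top, it has been released, which doesn't tell you its subunit. Try splitting at about 100 mM KCl with magnesium lowered to 0.5 mM or less. Failing that, crosslink lightly with about 0.1% formaldehyde, titrating so the subunits still separate. A protein that binds across the interface may need both subunits, so consistent release is worth reporting too.

I'd spend the first week on the salt series, the second on adjustments and the next three on replicates, which leaves one slot spare.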